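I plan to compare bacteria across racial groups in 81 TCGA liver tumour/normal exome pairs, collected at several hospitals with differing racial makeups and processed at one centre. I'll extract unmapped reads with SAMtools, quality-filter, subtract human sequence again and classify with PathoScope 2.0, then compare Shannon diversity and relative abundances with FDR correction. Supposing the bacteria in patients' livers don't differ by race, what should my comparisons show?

With no true difference, you would expect similar Shannon diversity and no taxa surviving FDR correction. However, liver contains very little bacterial DNA, and exome capture depletes it further, so contaminants from collection and handling can rival any real signal. Processing at one centre does not remove what each hospital introduced, and hospital tracks race in your cohort. Human subtraction leaves those bacterial reads intact, and FDR correction does not address confounding.

You could therefore see significant racial differences that are really hospital differences, in tumour and normal tissue alike. Compare groups within hospitals, adjusting for plate and read depth. Where hospitals lack racial overlap, these data cannot separate the two.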